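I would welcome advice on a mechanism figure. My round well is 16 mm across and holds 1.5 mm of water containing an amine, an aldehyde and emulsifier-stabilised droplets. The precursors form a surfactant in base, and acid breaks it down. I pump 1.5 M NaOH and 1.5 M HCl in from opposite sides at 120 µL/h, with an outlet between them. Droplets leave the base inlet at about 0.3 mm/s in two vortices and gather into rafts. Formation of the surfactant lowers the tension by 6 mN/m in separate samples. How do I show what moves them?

Your feeds have densities of about 1.06 and 1.02 g/mL, and they enter a layer more than a millimetre deep. They could produce both vortices without any surfactant, so motion away from the base does not identify Marangoni flow.

Begin with rough speeds for depth h, width L, viscosity μ and feed rate Q. Pumping, Q/(hL), gives only 1 to 2 µm/s. Buoyancy, Δρgh³/(48μL), gives nearly 2 mm/s before dilution, which is ample. Surface tension, Δγh/(4μL), would match your speed with only about 0.01 mN/m. Your 6 mN/m is an upper bound on the difference across the well. Do not reject buoyancy on direction, because two dense feeds and an outlet need not produce one simple overturning cell.

Then run these controls at the same depth and feed rate.

1. Keep both feeds, omit the amine, and then repeat with the aldehyde omitted instead. This matters most, because anything surviving both omissions does not need the product surfactant.
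2. Swap the inlets to see whether the pattern follows the solutions.
3. Replace each feed with water, and then both. Water alone can produce lobes, but this control removes density contrast and chemistry together and cannot separate them.

Score two things in every run. Map circulation by particle image velocimetry averaged over about two minutes, and independently record where rafts form and disperse. If vortices persist while rafts disappear, credit the feeds with circulation and the surfactant with clustering. Compare speeds as well, since the surfactant might strengthen an existing flow.

Finally, test buoyancy itself, which remains unproven while neutralisation heat, salt gradients and the emulsifier are present. Use an additive with little surface activity to match the densities of both feeds and the bath, or to reverse the contrast. Buoyant flow should weaken or reverse. Draw separate arrows in your figure for whatever causes these tests support.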